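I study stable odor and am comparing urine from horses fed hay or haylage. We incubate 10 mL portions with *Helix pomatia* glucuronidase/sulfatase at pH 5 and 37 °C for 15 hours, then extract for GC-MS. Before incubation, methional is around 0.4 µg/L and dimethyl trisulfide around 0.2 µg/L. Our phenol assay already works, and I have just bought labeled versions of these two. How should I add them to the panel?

Both of your concentrations were measured before the snail enzyme went in. Unlike phenols, these compounds have no apparent site for conjugation, which makes spikes of 4 and 2 ng seem sensible. In human urine, though, treatment can lift methional about ten times and dimethyl trisulfide about fifteen times, enough to overwhelm such spikes.

Multiply starting concentration by urine volume and by the anticipated rise. That gives 0.4 × 10 × 10 = 40 ng of labeled methional and 0.2 × 10 × 15 = 30 ng of labeled trisulfide. Add these once incubation is finished, and keep a different mixture for untreated urine. Your curves should span analyte-to-label ratios of 1:5 through 5:1.

The human evidence is sparse, and horses may behave differently. Run paired portions from a few animals on each forage, then substitute your own multipliers. Inspect the treated chromatograms for new overlapping peaks, and check surprising increases against enzyme-only and enzyme-free incubations. Since the precursors are unknown, call any gain material released or formed by treatment.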